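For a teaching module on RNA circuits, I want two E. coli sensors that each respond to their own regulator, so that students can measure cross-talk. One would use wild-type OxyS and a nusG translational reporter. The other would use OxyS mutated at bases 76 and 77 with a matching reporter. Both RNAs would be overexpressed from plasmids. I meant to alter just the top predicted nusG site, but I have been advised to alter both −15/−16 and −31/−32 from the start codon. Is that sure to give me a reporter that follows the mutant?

Yes. For that OxyS mutant, overexpressed from a plasmid with a nusG translational reporter, compensating both positions switches specificity to the mutant.

Your original design would fail. With only the top site changed, mutant OxyS does not repress the reporter, and wild-type OxyS still represses it slightly. Changing only the other site also leaves wild-type repression. Your students would see a dead second channel with cross-talk from the first, and might decide that OxyS does not pair with nusG at all, although it does.

The same OxyS bases match both sites, and the likeliest reason for needing two repairs is that both sites pair. The second change could instead undo misfolding introduced by the first. Your sensor works on either account, but do not teach the rescue as proof of two binding sites.

Set up the module this way.

1. Make four reporters: unaltered, changed at −15/−16, changed at −31/−32, and changed at both. Choose bases complementary to the OxyS substitutions.
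2. Combine each with empty vector, wild-type OxyS and mutant OxyS, and grow all twelve strains under the same conditions.
3. For each reporter, divide its empty-vector signal by its signal with each sRNA. The mutations can shift basal expression, so borrowing the unaltered reporter's baseline would distort your cross-talk figures.
4. Confirm that the unaltered reporter responds only to wild-type OxyS and the combined reporter only to the mutant.

The result is established for this arrangement, so repeat the panel if you move to native expression, other substitutions or another sRNA. Whenever a new design fails to rescue, check that the mutant RNA accumulates, and redesign it if it does not. If it does, search nearby, including upstream of the ribosome-binding site, for another match to the mutated segment, and compensate the sites separately and together.

For the module you describe, use the unaltered reporter as the first sensor and the doubly compensated reporter as the second.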